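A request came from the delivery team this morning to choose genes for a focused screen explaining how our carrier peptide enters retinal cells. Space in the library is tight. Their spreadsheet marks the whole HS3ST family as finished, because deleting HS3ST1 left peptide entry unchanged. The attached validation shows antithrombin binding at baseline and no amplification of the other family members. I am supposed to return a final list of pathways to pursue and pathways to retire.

Keep 3-O-sulfation on the list, and change the spreadsheet entry to "entry does not require HS3ST1-dependent, antithrombin-binding heparan sulfate." That is what I will tell the team. Their validation looks like two independent confirmations, yet the same structures can escape both. Antithrombin sees only part of the 3-O-sulfated repertoire, and RNA below the detection limit is no guarantee that products are absent. The edited cells might have lost only a quarter or so of the total. That figure is weakly established, but retiring the family now would stop us from ever finding out whether the rest matters.

Before fixing the library, I will check whether heparinase reduces peptide entry. If effective digestion does nothing, I have a sound reason to lower the whole pathway's priority. If entry drops, I will have both genotypes analyzed by LC-MS/MS with carbon-13 standards, comparing several 3-O-sulfated tetrasaccharides individually and summed.

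Until then, the other isoforms keep their slots, since I cannot say which enzyme would account for any remainder. Any hit among them will need rescue with active versus catalytically inactive enzyme.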